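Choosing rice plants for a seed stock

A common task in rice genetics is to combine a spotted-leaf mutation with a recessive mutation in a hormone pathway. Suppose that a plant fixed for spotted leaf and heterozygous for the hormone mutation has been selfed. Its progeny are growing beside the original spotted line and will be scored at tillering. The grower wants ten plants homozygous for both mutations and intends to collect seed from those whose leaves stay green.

Dominance describes an allele's effect on a particular trait in a particular background. An allele that is recessive for hormone deficiency may still suppress spotting in a single copy. Arabidopsis sid2 does this in atips1, possibly by holding a death signal below a threshold, although that explanation is unproven. Whether a rice mutation acts likewise must be tested.

First identify heterozygotes with a DNA marker and compare them with the spotted line at equal age, light and day length. Record the spotting frequencies a, b and c for zero, one and two hormone mutant alleles. The expected spotted fraction is a/4 + b/2 + c/4. Complete suppression gives three quarters if recessive and one quarter if dominant, so test the counts against both.

In the dominant case, ten green plants include only about three double homozygotes, and the others will segregate spotted offspring. Seed parents must therefore be chosen by genotype. To find ten with about 97.5% confidence, require Np − 2√(Np(1−p)) ≥ 10, where p is the double homozygote frequency of 0.25. This calls for about 70 progeny.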